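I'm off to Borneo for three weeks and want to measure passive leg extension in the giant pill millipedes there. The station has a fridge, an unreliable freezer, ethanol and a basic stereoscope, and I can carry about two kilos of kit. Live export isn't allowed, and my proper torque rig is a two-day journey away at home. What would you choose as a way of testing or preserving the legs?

I'd measure fresh legs at the station, using small weights and a camera. Ethanol dehydrates muscle and joint membranes, and repeated thawing damages tissue, so neither preserves passive mechanics dependably.

Pack a phone with slow motion, a macro lens, a small tripod, an LED lamp, fine scissors, forceps, pins, gel superglue, fine thread, a scale bar and a thermometer. Add a pocket milligram balance and wire hooks weighed at home, spanning roughly 5 mg to 2 g. That should fit within two kilos. Rehearse on a local millipede and compare the results with your proper rig.

Remove a midbody leg from a freshly killed animal, keeping the coxa (the basal segment) intact. In some millipedes its narrow base seems to trap haemolymph, so bending even a detached leg builds pressure that straightens it. Seal the cut with petroleum jelly and fix the segment just proximal to your chosen joint. First bend and release it in the horizontal plane, so gravity doesn't drive the recoil. Then turn it to the vertical plane and add and remove weights in five or six steps, photographing after 30 seconds at each. Torque is the weight's force times its horizontal distance from the joint, plus the leg's own contribution. Aim for three legs from each of six to ten animals, keeping them humid and testing within about half an hour of removal. Film some attached legs too, since detaching removes any pressure from the trunk.

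Pill millipedes may not trap fluid this way, so film a few spare legs unsealed: whole, without the coxa, then as one joint with both ends open. Sharp slowing points to pressure, while fast recoil in the isolated joint suggests elasticity.

If the weights prove too fiddly, push with a calibrated nylon bristle and read force from its deflection. If you need the home rig for dynamic tests, take body sections on your last day and carry them sealed, humid and cool. Try a two-day mock journey in your first week, testing before and after, to see whether that is worthwhile. Keep 70% ethanol for vouchers and anatomy, and arrange permits now, because dead material generally needs export approval too.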